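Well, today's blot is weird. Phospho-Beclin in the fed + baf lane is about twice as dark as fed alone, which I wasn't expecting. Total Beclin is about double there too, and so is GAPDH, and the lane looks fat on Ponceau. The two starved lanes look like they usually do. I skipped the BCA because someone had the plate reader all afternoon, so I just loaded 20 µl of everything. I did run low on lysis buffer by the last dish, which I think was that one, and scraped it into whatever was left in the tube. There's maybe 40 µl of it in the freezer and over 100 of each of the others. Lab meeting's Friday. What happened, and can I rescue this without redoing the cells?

You almost certainly loaded about twice as much protein in that lane, because scraping into less buffer concentrated the lysate. Phospho-Beclin, total Beclin, GAPDH and Ponceau all rose together, so there's no sign of a bafilomycin effect on phosphorylation. You can rescue it without new cells.

1. Quantify today's blot as phospho-Beclin over total Beclin, using unsaturated exposures. I'd expect fed and fed + baf to come out similar.
2. Thaw all four lysates on ice and run a BCA, diluting 3 µl of each tenfold for duplicate wells. The suspect should read about double. If they're already in reducing sample buffer, skip the BCA and scale the volumes from the Ponceau lane totals.
3. Rerun with equal protein, topping up to equal volumes with matching buffer. That probably means about 10 µl of fed + baf against 20 µl of the others, so you have enough for about three runs.
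4. Check the Ponceau before adding antibody, and start by Wednesday to allow for an overnight primary.

If the rerun doesn't happen by Friday, show today's blot with the Ponceau and normalized ratios, noting the overloaded lane. Should the ratio be higher with equal loading, it could be real, since bafilomycin can raise Beclin phosphorylation at S90 in fed cells. In that case, confirm it in fresh cells and judge starvation from the drug-free lanes.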